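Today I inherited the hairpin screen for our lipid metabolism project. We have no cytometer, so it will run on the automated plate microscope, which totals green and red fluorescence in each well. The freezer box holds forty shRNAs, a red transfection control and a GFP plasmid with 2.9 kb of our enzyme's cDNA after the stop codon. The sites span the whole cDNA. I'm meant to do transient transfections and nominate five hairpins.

The microscope will still be reading GFP made from that long transcript. Good hairpins could look feeble, particularly those cutting far downstream, whichever instrument collects the light. I therefore need cloning time first.

I'll make separate reporters with roughly 400–650 bp of sense sequence immediately following GFP's stop codon, then image each hairpin with the one it targets. Fractional knockdown will be one minus its background-corrected green/red ratio relative to that fragment's empty-vector wells. Support for this approach is narrow and comes from cytometry, so I'll check my five by endogenous RT-qPCR.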